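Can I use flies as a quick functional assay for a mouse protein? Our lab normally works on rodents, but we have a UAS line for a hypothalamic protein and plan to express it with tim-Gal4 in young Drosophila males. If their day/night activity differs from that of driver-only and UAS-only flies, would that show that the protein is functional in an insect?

Such readings combine anything your protein does with the generic effects of driving a transgene. In young males, tim-Gal4 shifts day/night activity even with β-galactosidase or luciferase. Your controls make no driven protein, so they miss this.

Record driven lacZ and luciferase, plus their UAS-only controls, together with your flies, matching backgrounds where possible. Calculate (D − N)/(D + N) from each fly's mean day and night activity, then directly compare each protein's shift from its parental controls. Count the assay as positive only when yours clearly differs from both reporters.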